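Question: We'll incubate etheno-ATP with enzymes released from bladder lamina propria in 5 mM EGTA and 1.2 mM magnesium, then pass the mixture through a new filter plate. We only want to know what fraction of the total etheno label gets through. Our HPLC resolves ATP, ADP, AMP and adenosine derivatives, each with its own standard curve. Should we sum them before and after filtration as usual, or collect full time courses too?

Best answer: Unequal detector responses would be the common worry, but your individual standards deal with that.

What catches my eye is a mixed cascade deprived of one ion. Its steps can shift in opposite directions, which misleads whenever an answer rests on a rate or on one species. In your buffer, these enzymes can use ATP faster and stop using ADP. Evidence across labs is mixed, so you would check each step if you were studying kinetics.

Your answer, however, rests on a sum. A molecule held up as ADP carries one etheno label, just as it would as ATP or AMP, so no change in those rates alters the total. Skip the time courses. Add up the four amounts on each side of the filter, and divide output by input.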